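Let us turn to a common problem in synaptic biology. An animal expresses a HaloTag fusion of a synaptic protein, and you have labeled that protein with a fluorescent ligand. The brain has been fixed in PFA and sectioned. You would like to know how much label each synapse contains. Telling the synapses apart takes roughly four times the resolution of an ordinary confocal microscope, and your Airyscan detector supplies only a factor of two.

Where does the light you measure come from? It comes from a dye attached to a protein. When you embed the section in a swelling gel to gain the other factor of two, that protein is the dye's only connection to the mesh. Standard protocols then digest or denature proteins to soften the tissue. However strong the bond between dye and tag, the two can wash away together. We don't know how large that loss is, but you can avoid the risk, because here you need no softening at all.

First, anchor lightly, using 0.033 mg/ml acryloyl-X in PBS for an hour. Second, shake for half an hour on ice in monomer solution. That is PBS with plenty of acrylamide, 2.7 M, and little sodium acrylate, 0.2 M, plus 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO. Third, let it gel in a chamber for an hour at 37°C. Fourth, trim it and wash it in pure water three times, an hour each.

You might expect water to overshoot and reach for PBS. But intact tissue in this gel swells only about twofold, and PBS would leave you short.

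Now hold the sample flat in a glass-bottom well with a coverslip and four spots of silicone grease. Collect Airyscan images through a 40×/1.2 water lens, with voxels near 57 by 57 by 230 nanometers. Align the channels, outline the synapses and subtract nearby background. To compare dyes, calibrate each against standards taken at the same settings.

Not every lab gets intact tissue in water, and the reason is unsettled. So keep the recipe together and image one section before and after. Measure landmarks, inspect for damage and add up the signal above background in the same region. Use the sum, since the dye now occupies eight times the volume.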